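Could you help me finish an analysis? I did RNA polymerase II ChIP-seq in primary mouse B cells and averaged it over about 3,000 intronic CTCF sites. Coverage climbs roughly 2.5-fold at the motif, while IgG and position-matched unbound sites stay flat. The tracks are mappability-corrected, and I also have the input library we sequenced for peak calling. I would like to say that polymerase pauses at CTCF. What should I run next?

Chromatin at such sites can yield two to three times more reads before any immunoprecipitation, and your safeguards can all miss this. Provided your input matches in cells, protocol and depth, profile it at both site sets. Compare ChIP reads per input read between sets, applying Fisher's exact test to each bin's four counts. Similar ratios mean no detectable enrichment. A higher CTCF ratio still doesn't prove occupancy, particularly near active promoters or in highly transcribed genes. Exclude an input dip, then seek a coincident sense-strand GRO-seq peak before claiming pausing.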